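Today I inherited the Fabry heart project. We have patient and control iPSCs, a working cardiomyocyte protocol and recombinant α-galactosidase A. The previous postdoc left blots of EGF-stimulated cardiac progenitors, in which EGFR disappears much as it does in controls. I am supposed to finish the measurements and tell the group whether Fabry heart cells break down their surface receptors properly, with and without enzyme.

Two things are missing: differentiated cells and a second cargo. In storage disease, neurons can lose EGFR on schedule yet retain the coxsackievirus and adenovirus receptor (CAR), an enzyme-correctable fault that their progenitors need not show. That knowledge is thinly supported and may not transfer to heart cells, but more EGFR blots cannot tell me.

I will make control, Fabry and enzyme-treated Fabry cardiomyocytes and follow both receptors. CAR is attractive because its uptake depends on lipid rafts, although I must confirm that it internalizes here. Separate wells will get EGF or recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C, followed by ligand-free medium at 37°C. I will try 0, 0.5, 4 and 24 hours for EGFR and 0, 0.5 and 2 hours for CAR, adjusting until controls show clear loss.

Then I will plot each actin-normalized signal as a percentage of time zero. If just one lingers in Fabry cells, I will call the defect cargo-selective and look there for an enzyme effect.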